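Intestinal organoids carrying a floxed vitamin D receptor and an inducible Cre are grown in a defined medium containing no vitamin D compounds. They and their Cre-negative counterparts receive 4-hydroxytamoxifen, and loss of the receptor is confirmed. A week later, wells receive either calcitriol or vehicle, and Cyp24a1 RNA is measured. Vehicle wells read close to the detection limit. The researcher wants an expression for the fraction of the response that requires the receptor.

A signal measured after deletion is the sum of baseline B, leftover expression L, and new induction I. If ligand acted before deletion, L can masquerade as receptor independence, and one must withhold ligand, delete, and then restore it.

Here the medium contained no ligand until the receptor was gone, so L is zero. On a linear scale, treated wells measure B + I and vehicle wells measure B. Ordinary subtraction therefore gives I for each genotype, and the required fraction is 1 − (knockout I / control I). The existing experiment needs no change.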